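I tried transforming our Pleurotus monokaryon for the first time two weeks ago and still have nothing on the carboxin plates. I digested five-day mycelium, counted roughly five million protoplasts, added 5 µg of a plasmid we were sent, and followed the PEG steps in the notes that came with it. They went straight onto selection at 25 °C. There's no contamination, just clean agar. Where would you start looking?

I'd start by checking whether the protoplasts regenerate at all, because clean selection plates can't distinguish dead cells from failed transformation. Plate dilutions without carboxin before and after PEG, plus a water-diluted sample to count hyphal fragments. Around 1% regeneration is workable.

- If little grows even before PEG, suspect the preparation or osmotic support. Use three-day mycelium, digest for only two to three hours, keep 0.5 to 0.6 M mannitol or sucrose throughout, including the plates, and keep any overlay agar near 40 °C.
- If growth disappears after PEG, make it fresh, shorten the exposure and dilute it gradually.
- If both controls grow, immediate selection may be too harsh. Allow 24 to 48 hours of recovery before overlaying. About 2 µg/ml carboxin is usual for P. ostreatus, but confirm the lowest dose that stops your strain.
- If that fails, check the plasmid by digest and ask the sender whether it has worked in Pleurotus. Resistance genes from other fungi, such as Ustilago, may express poorly.

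Yields are often only a few colonies per microgram, so next time use at least ten million protoplasts and 10 µg of DNA per tube, with a no-DNA control. The sender's own strain would make a good positive control. Keep your current plates another two weeks, as slow transformants may still appear.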